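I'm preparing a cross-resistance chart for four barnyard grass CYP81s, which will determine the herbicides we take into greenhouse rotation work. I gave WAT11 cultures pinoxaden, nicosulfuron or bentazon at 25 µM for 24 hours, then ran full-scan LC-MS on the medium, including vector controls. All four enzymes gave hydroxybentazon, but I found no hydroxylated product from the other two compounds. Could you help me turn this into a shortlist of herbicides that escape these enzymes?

Neither compound belongs on that shortlist yet.

Begin by reopening the pinoxaden files. Its hydroxylation product is a primary alcohol, which can disappear completely into the carboxylic acid over a day. Yeast reductases cannot be relied on to prevent this, because the last oxidation is effectively irreversible. Add 29.974 to the de-esterified ion, 317.186, and search at m/z 347.160. That is your likeliest product, although the peak may be weak. Check 333.181 and 331.165 for alcohol and aldehyde too. Count the acid as turnover if it exceeds the vector background and its fragments or a standard confirm it.

Next, test nicosulfuron and any remaining pinoxaden negatives in microsomes with NADPH. Cultures that oxidize bentazon can still miss nicosulfuron activity. Poor entry into cells is a possible but unproven reason, so match the doses and measure uptake if the assays disagree. Keep any confirmed culture positive even if microsomes show nothing, since they also miss activity.

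Shortlist only herbicides that remain negative in both assays, and let the greenhouse work establish whether they control the plants.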